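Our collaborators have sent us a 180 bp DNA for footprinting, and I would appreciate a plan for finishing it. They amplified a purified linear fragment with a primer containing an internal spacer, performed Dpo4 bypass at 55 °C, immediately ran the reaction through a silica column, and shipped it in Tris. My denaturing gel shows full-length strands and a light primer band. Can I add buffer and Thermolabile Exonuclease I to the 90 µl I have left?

A light primer band like yours arises when PCR leaves some primer unused and a column lets part of it carry over. That becomes troublesome if digestion takes place in the original bypass mixture, where Dpo4 and dNTPs can build exonuclease-resistant dimers at 37 °C. Your collaborators purified the DNA after bypass, however, which removed both. Nothing remains to extend the primers, so go ahead as you propose.

1. Add 10 µl of 10X ThermoPol buffer to your 90 µl.
2. Mix in 0.5 µl of Thermolabile Exonuclease I and leave it at 37 °C for 4 minutes.
3. Move the tube to ice, bring the block to 80 °C, and return the tube for 1 minute.
4. Bind the DNA to a column, wash it twice, and recover it in 10 mM Tris-HCl, pH 8.0.
5. Run native and denaturing gels, using your existing gel as a reference.

The primer band should disappear while the 180 bp product stays intact, leaving the DNA ready for footprinting.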